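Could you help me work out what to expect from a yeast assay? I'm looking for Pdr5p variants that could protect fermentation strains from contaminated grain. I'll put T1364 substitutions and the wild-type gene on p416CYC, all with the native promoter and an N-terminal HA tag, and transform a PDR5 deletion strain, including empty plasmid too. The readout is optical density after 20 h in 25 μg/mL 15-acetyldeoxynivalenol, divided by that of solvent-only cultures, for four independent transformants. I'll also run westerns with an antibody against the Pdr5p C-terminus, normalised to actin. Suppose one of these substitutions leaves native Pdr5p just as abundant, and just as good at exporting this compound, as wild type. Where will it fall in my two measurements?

A substitution could mislead a western by altering the antibody's epitope, but T1364 lies in the membrane domain, roughly 150 residues from the end of this 1,511-residue protein. An antibody to the C-terminal tail should therefore recognise both versions equally. The HA tag is at the other end and, like the promoter and plasmid, is shared with your wild-type control. Equal export should give equal protection, while four transformants help average out plasmid copy differences.

Your variant should fall with wild type in both measurements, within replicate scatter. It will have the same Pdr5p-to-actin signal and the same growth ratio, above the empty-plasmid strain, which should be more inhibited and lack the band.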